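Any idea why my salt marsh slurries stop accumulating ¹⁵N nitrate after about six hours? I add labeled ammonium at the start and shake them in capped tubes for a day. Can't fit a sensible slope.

Your tubes are probably running out of oxygen. Marsh sediment consumes it quickly, and shaking can't replace it under a cap. Nitrification then stops while denitrification and reduction to ammonium remove the labeled nitrate already made. Any sulfide that builds up inhibits the nitrifiers further.

Try about 5 g of wet surface sediment in 100 mL of aerated, filtered site water, in a 250 mL flask with a foam plug. Shake at around 150 rpm in the dark at field temperature. Sample at 0, 1, 2, 4 and 6 hours, adding 12 and 24 once to see whether the plateau has gone. Spin, filter and freeze immediately, and analyze nitrite together with nitrate so you catch label that stalls there.

The next likeliest cause is that the labeled ammonium is being used up or diluted by mineralization. For potential rates, adding 200 to 500 µM ammonium usually covers both. For rates nearer ambient, keep the run short and correct for measured ammonium enrichment. Extract with 2 M KCl when checking, since some of the label sticks to the sediment.

The quickest test is to run your usual tubes to six hours and measure oxygen, ideally with an optical spot so the cap stays on. Then aerate one set, give another fresh tracer through a septum, do both to a third, and leave a fourth alone. Recovery with air points to oxygen, and recovery with tracer points to label supply. If nothing restarts, check for sulfide and measure pH, since oxidizing marsh sulfides can acidify a slurry. A thinner slurry with a few millimolar bicarbonate helps with both.

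For your existing data, fit only the early linear portion, provided it has at least three points, and treat that as a minimum rate for the slurry. If aerated flasks still level off, run parallel ones with ¹⁵N nitrate, whose dilution and loss give production and consumption separately. A linear four to six hours is all you need.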